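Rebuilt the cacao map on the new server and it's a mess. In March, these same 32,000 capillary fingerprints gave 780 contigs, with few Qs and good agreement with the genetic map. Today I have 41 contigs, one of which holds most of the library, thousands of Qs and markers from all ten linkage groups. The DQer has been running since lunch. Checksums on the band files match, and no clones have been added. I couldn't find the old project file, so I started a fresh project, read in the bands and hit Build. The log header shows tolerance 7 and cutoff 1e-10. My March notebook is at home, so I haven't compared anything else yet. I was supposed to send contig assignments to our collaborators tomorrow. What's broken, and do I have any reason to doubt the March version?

The fresh project almost certainly picked up FPC's default settings. Tolerance 7 and cutoff 1e-10 are agarose values, and that cutoff is far too permissive for capillary fingerprints, so chance overlaps have chained the library together. Nothing here casts doubt on March, which had few Qs and independent support from the genetic map.

1. Stop the DQer. It won't rescue this build.

2. Try to recover the March settings. Search the old server, backups and email for a build log or any .fpc file, whose header records the parameters. Otherwise, have someone photograph the notebook or read it tonight. You want tolerance, cutoff, gel length, clone exclusions, and the DQer and merge steps.

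3. Start a clean project and set gel length as well as tolerance, since both affect the overlap score. Gel length should be your scored size range multiplied by the scaling factor in the band files. Tolerance is usually about 0.4 bp, which means 4 if sizes were multiplied by 10, or 12 if by 30.

4. If the settings don't turn up, build at 1e-40, 1e-50 and 1e-60 in separate copies. Choose the loosest that gives few Qs and keeps linkage groups apart. If a giant contig persists, check the scaling and whether vector bands were filtered in March.

5. Run the DQer on contigs with more than 10% Qs, then end-merge cautiously and check against the genetic map. Expect more than 780 contigs initially if March's figure included merging.

Tomorrow is realistic, as 32,000 clones should build within hours. If you find the March project or an export, send that. A rebuild will renumber the contigs and lack any manual edits, so label it as a new version, include clone names and flag contigs with conflicting markers. If it hasn't passed the marker check in time, ask for another day. Archive the finished .fpc file and settings alongside the band files.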